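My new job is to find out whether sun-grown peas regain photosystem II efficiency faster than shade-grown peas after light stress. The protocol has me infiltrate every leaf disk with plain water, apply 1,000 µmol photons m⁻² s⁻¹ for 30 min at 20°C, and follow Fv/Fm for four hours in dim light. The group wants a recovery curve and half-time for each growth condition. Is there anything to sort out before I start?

Pea disks recovering from bright light bring one problem to mind. When streptomycin is used to block photosystem II repair in detached pea leaves, it also slows zeaxanthin epoxidation, so a difference from the water control cannot simply be assigned to repair. That requires the drug to be in the tissue. All my disks get plain water, so it cannot arise here by any mechanism. I am being asked how quickly efficiency returns, and Fv/Fm measures that directly.

I'll dark-adapt leaves from several plants per growth condition, cut and infiltrate the disks, and take starting readings. Both sets will float on water under the same lamp, then move to 10–20 µmol photons m⁻² s⁻¹ at 20°C. I'll read Fv/Fm at the end of exposure and at intervals over the four hours, with the same dark period before each reading.

For each plant, I'll plot the time course and find when half of the lost Fv/Fm has returned. I'll run the protocol as written and compare those half-times between the sun and shade plants.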